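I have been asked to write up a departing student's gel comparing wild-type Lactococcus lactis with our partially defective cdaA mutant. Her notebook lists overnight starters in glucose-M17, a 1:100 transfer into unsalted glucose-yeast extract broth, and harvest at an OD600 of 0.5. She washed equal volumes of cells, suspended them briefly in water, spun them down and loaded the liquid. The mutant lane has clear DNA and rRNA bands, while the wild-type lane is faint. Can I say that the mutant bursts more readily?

I should take the gel at face value and report greater lysis of the mutant in water under these growth conditions. Genomic DNA and rRNA escape when cells break, and both lanes came from matched amounts of culture.

The thing that could have spoiled this comparison is the broth the cells last grew in. Lactococci with little c-di-AMP can hold together in water after growth in glucose-M17, heart infusion or salted medium, even once washed. That would make a fragile strain resemble the wild type, and I would have to regrow both in unsalted glucose-yeast extract. Her cells were harvested from exactly that broth. Glucose-M17 served only for the starters, which were diluted a hundredfold and followed by several doublings, so I have no reason to change the experiment.

I will put the final medium and harvest density in the legend and confirm the pattern with independent cultures, as I would for any gel. My wording will stay qualitative, because these bands establish neither a fold difference nor anything direct about turgor.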